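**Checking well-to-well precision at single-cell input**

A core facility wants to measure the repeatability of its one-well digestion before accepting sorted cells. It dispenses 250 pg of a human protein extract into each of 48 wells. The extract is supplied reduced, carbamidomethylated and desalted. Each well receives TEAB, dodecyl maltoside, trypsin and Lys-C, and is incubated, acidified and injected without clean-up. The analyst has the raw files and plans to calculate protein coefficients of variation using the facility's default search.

Cysteine peptides are identified reliably only when their cysteines are in one chemical state and the search expects that state. In untreated cells digested without a reductant, cysteines may remain in disulfides or oxidize, and their peptides are missed. Such digests can benefit from dithiothreitol in the master mix, prompt acidification and a search with unmodified cysteine. The benefit is inconsistent among laboratories and should be checked against reductant-free wells when real cells arrive.

This extract, however, was reduced and carbamidomethylated before it reached the plate. Its cysteines carry stable caps and cannot form disulfides during digestion. The preparation therefore needs no change, and the conventional search is correct.

The analyst should keep carbamidomethylation as a fixed modification and filter at the usual 1% false discovery rate. For each consistently detected protein, the coefficient of variation is the standard deviation of its untransformed intensities across wells divided by their mean. The median of these values, reported with the fraction of missing measurements, describes the combined repeatability of dispensing, digestion and LC-MS.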